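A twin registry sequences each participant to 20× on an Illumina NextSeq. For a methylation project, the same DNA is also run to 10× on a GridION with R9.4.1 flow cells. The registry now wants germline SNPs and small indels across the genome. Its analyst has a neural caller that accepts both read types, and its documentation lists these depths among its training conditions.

**1. Which reads should the analyst use, and why?**

She should use only the NextSeq reads. At 20× they already support good calls, whereas sparse R9.4.1 reads introduce weak candidates and contradictory indel alleles in homopolymers and short tandem repeats. Including them could roughly double the error. Training at these depths does not guarantee that the model will ignore the noise.

**2. What would make a combined run worthwhile?**

With Illumina under roughly 15×, even shallow Nanopore data fill real gaps. Alternatively, raising the GridION depth to 20× or 30× could bring an overall gain, with duplicated regions most likely to benefit when both platforms approach 30×. Genome-wide indels would probably still be better from Illumina alone.

**3. How can she confirm her choice?**

Findings differ between laboratories, so she should thin a truth sample unseen in training to the registry's depths. She calls it with each platform and with both, scoring SNPs and indels separately, including within repeats and duplications. Combining is justified where (1 − joint F1)/(1 − better single-platform F1) falls below one.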